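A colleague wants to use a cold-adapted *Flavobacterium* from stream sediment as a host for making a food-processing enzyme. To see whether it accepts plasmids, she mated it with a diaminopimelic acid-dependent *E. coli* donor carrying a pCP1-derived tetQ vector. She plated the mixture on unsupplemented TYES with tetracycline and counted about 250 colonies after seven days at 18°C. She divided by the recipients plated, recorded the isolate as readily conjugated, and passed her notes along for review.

Repeat the mating beside one with a plasmid-free donor, and withhold the frequency until colonies are shown to contain the vector. In the related *F. psychrophilum*, tetracycline-TYES can yield hundreds of recipient colonies by days 6–7 without any transfer. Background of that size would account for this entire plate. Withholding diaminopimelic acid stops the donor but does nothing about recipients.

Whether this isolate behaves similarly is unknown. The evidence is confined to one strain and medium, and tetracycline does work in some *Flavobacterium* experiments. These steps will settle it.

1. Use the same donor strain for both matings, with equal cell numbers, one batch of plates and the same incubation.
2. Preferably, also test a gentamicin version of the vector, with its own control. Put aac(6′)-aph(2″) where the tetQ coding sequence was, leaving the expression signals intact. Start at 10 µg/mL, after checking that this inhibits the isolate, since natural resistance varies.
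3. Read all plates every day, and take candidates while their control shows no growth. In *F. psychrophilum*, gentamicin transconjugants need about 3–5 days. Comparable counts with and without plasmid make that selection uninformative.
4. Streak candidates on selective agar beside the parent, then extract the plasmid. Residual donor DNA makes PCR from the first plate unreliable.
5. Calculate transconjugants per recipient as (colonies × fraction confirmed) / (fraction plated × total viable recipients).

She can screen the existing plate meanwhile, though it may contain no positives. Finding none among 30 random picks would only place the true fraction below about 3/30, or 10%, with 95% confidence.

Tetracycline can stay if its control remains empty and its colonies carry the vector. If it leaks and gentamicin is unsuitable, she should titrate it against the control mating at her actual plating density for all seven days, before adjusting any mating conditions.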